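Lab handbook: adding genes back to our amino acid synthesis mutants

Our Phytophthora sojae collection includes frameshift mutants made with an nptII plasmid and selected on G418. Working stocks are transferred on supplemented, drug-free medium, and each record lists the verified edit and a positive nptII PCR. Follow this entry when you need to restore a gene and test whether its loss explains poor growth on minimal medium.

1. Keep only stocks showing no growth on 50 μg/ml G418, because partly silenced nptII causes abundant false positives.
2. Require undetectable nptII transcript by RT-PCR, including actin and resistant-line controls. The recorded genomic PCR cannot show whether the marker is active.
3. Plate no-plasmid protoplasts with and without G418, since reuse has been tested in few lines. Require good regeneration without drug and no colonies with it. Otherwise, change stocks or subculture further and retest.
4. Transform with your construct and fresh nptII at the same G418 concentration, because the new copy confers resistance despite the silent one.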